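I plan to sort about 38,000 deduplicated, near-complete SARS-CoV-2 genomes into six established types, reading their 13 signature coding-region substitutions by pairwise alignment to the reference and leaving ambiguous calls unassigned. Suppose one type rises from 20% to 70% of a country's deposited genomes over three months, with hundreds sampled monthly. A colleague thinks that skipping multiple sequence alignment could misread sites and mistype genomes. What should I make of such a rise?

The first question is how often pairwise alignment could put a signature base in the wrong position. SARS-CoV-2 genomes typically differ from the reference at tens of sites, up to around a hundred or so, in 30,000 bases. With identity above roughly 99.5%, long matching stretches anchor almost every coding substitution. Multiple alignment helps with divergent sequences and complex gaps, but adds little here. Trouble is confined to sites beside an indel or a poorly sequenced stretch, and mistyping would plausibly affect well under 1% of genomes. Creating a 50-point rise would require about half of the final month's genomes to be mistyped in one direction, with little such error earlier.

Unassigned genomes could matter if one type loses a signature site through amplicon dropout. However, removing even 10% of genomes, all from other types, would only turn 20% into about 22%. Sampling noise is also small, since 300 genomes a month gives 95% margins of roughly five points.

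The choice of specimens for sequencing has more room to act. Going from 20% to 70% is about a ninefold change in odds, so sampling alone would need to shift that strongly in favour of the type. A collection dominated by one outbreak or by targeted sequencing could do so, but nothing described suggests it, and a breakdown by region and submitting laboratory would usually reveal it.

The rise should be read as a real increase in that type's share of deposited genomes, and skipping multiple alignment is no reason to doubt it. If it holds by collection date across regions and laboratories, with a small, stable unassigned fraction, it very likely reflects a rise among circulating viruses too. It does not by itself establish greater transmissibility, because introductions and founder effects can also drive replacement.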